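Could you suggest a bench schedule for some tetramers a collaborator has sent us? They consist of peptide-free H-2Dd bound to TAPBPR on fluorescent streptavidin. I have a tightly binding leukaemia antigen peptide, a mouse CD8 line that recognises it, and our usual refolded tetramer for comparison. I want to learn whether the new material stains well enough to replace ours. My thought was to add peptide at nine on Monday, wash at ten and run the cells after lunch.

Move the cytometer booking to late Tuesday. At ten on Monday, TAPBPR would still be sitting on the H-2Dd, where no amount of rinsing removes it. Your comparison could then understate the new reagent's potency by a factor of two or three.

On Monday afternoon, mix peptide and MHC monomer at a 10:1 molar ratio and leave the tube at 4 °C until morning. Prepare irrelevant-peptide and no-peptide tubes too.

On Tuesday, block for an hour at room temperature with a tenfold molar excess of biotin. Rinse each sample on a separate 100 kDa filter with roughly 1,000 volumes of PBS, then run an SDS gel. Proceed only when the 45–50 kDa chaperone band seen without peptide is gone from the loaded samples. Timing has been compared for just one peptide, so let the gel decide. A surviving band calls for more time, a binding check and another wash.

Finally, compare complete dilution curves, since one high dose can mask differences. Properly loaded material may still trail refolded tetramer two- to threefold in EC50 while staining well at 1 µg/mL.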